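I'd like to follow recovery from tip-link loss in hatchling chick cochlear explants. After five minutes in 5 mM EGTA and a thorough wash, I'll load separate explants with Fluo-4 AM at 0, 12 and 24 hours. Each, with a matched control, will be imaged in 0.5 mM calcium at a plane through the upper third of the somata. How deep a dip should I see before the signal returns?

Leftover chelator is the obvious concern, but you wash it out and image every group in the same calcium.

I'd look harder at letting one slice stand for a cell whose parts may behave differently. When a reading is dominated by an insensitive part, a strong response elsewhere barely registers. Microbiologists who score only early growth can miss a metal's toxicity in this way, because it shows up in a later metabolic phase.

Your plane samples the cell's insensitive part. Expect a shallow dip or none, which could persuade you that the links survived or were repaired almost at once.

The upper soma contains puncta, probably dye caught in mitochondria and vesicles, that keep shining without transduction. Even 15 minutes of loading at room temperature leaves some. Take full-depth stacks instead, reslice them along each cell, and measure between the midpoint and the basal pole. At time zero, expect roughly half the control value there. Check that the puncta remain above your boxes in the cultured explants, and measure recovery from that starting point.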